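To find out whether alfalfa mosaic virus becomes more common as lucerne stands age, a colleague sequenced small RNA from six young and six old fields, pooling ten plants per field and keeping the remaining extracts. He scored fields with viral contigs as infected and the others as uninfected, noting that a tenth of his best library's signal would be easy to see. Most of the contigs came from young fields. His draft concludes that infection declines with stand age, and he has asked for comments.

The age trend depends on negatives that have not been established. Infected plants can produce so few viral small RNAs that even a fully infected pool assembles nothing. His best library reflects the virus load and silencing activity of its own plants, and a tenth of that is no detection limit for another field. If long-standing infections provoke weaker silencing, which is plausible but unproven, the true trend could even run the other way.

He should test all twelve pools by RT-PCR, using primers checked against his contigs and both positive and negative controls. Products should be sequenced, and unexpected positives re-extracted. He should then test every retained extract from the pools that amplify, whatever their libraries showed, and calculate positives divided by plants tested, with a binomial interval for each field.

Only those proportions belong in the age comparison, with fields as the replicates. Setting them beside the read counts will also show whether sequencing missed more in old stands. Meanwhile, he should withdraw the trend and mark the number infected as undetermined.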